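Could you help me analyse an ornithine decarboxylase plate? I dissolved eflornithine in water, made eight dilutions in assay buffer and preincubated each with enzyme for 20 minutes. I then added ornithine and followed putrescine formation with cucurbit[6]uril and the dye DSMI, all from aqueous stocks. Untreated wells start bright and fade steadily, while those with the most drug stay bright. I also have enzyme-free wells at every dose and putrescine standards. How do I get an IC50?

The usual approach is to compare initial rates with a matched control, and its weak point is that matching cannot rescue a reporter that the vehicle has already dimmed. That happens with DMSO, which competes with DSMI for cucurbit[6]uril and removes roughly nine tenths of the signal at 0.5%. Your drug and reagents are all in water, so the usual analysis is right.

1. Confirm that the enzyme-free wells stay equally bright across the doses, since an inhibitor can itself bind the host.
2. Use the standards to convert fluorescence to putrescine concentration, and fit the early, linear part of each trace.
3. Subtract any enzyme-free drift, then calculate percent activity as 100 × treated rate/untreated rate.
4. Fit activity against log concentration with a sigmoidal curve, and take its midpoint as the IC50.

Report the ornithine concentration and preincubation time, because eflornithine acts irreversibly and its apparent potency depends on both. Provided the first check passes, you can read your persistently bright reactions as inhibited and use this plate as it stands.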